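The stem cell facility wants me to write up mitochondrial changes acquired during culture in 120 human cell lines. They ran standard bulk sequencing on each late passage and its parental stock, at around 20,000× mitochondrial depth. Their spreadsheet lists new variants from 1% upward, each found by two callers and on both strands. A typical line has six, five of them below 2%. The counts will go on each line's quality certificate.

Five of six variants sitting just above the cutoff is what catches my eye. Culture could produce those, but so could a systematic error that lands slightly over 1% in the late passage and slightly under in the parent. Depth cannot remove it, and it can satisfy both callers on both strands.

I will pool the lines and take as my benchmark the concordant calls above 5%, with under 1% in the parent and at least two reads per strand, omitting positions 513–525 and 3105–3109. I will chart substitutions by strand and flanking bases, treating the control region separately, then do likewise for 1–2%, 2–3% and 3–5%. Growing transversions, above all T>G, or shrinking strand bias would suggest overcounting.

The certificates will use 5% unless every range I add matches the benchmark. That figure comes from limited tumor evidence, and my benchmark may be too small to judge by. In that case I will mark the lower calls unresolved and request independent, error-corrected libraries for a subset.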